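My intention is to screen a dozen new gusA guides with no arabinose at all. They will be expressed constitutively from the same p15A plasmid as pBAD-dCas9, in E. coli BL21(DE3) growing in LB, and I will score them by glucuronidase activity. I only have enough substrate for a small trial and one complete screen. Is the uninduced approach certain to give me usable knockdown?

I should spend the small trial on comparing a no-guide strain and my likeliest guides with and without arabinose. I have good reason to expect success, since this is the system in which the best guides lower GusA about 100-fold uninduced, probably on leaked dCas9. That doesn't guarantee that my dozen includes a good guide.

I'll pick three that target the non-template strand no more than about 500 bp from the start codon. Overnights of those and the no-guide strain will go 1:50 into selective LB with 1 mM p-nitrophenyl glucuronide (pNPG) and no added sugar. Each gets a twin with 0.2% arabinose. One further no-guide culture, lacking both pNPG and arabinose, will tell me where baseline lies.

After 3 hours at 37°C, I'll wash and permeabilize the cells, measure their rates with fresh substrate and divide by cell density.

Then I have three things to read. Does pNPG alone raise my no-guide strain about 100-fold? If so, I have room to see knockdown. Do my best guides pull that back near baseline without arabinose? That answers my main question. And does arabinose lower the no-guide strain? I expect it to, which is why adding 0.2% for insurance would spoil the ranking, even with a matched control.

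I won't use a Western blot to decide. Robust dCas9 bands appear only with induction, so a faint lane could talk me out of a condition that works.

If all three guides are weak, my first move will be to titrate arabinose up from very low doses. A suitable dose may not exist, and I'll accept one only if knockdown improves while no-guide activity holds. If the good guides land near baseline uninduced, I'll commit the remaining substrate to all twelve without arabinose.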